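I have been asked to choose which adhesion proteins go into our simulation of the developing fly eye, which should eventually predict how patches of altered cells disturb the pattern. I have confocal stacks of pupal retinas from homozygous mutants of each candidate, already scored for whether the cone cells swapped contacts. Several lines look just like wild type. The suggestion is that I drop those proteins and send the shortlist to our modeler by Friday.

What would dropping a protein assume? It would assume that its level in any one cell is irrelevant, yet these stacks only show what happens when every cell loses it. Junctions compete, so equal loss could preserve a balance that local loss would upset. Scoring more homozygotes cannot tell me.

I need small, marked FLP/FRT clones of the same alleles. For each ommatidium, I will genotype the four cone cells and both primary pigment cells, since a protein can act from the outer boundary. I will classify clusters by whether the mutant cells lose contact, gain contact or surround the group, and whether one or both of each pair are mutant. Pooling could bury the sensitive arrangement.

After wild-type intercalation finishes, I will divide defective clusters (old junction retained, stalled or missorted) by clusters scored in each class, then compare with wild-type clusters in the same retina and with homozygotes.

A protein with a sensitive class stays in, although that would not prove natural differences drive the swap. Normal, well-sampled classes would justify dropping it. On Friday, I will mark these candidates "normal under uniform loss, neighbor differences untested."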